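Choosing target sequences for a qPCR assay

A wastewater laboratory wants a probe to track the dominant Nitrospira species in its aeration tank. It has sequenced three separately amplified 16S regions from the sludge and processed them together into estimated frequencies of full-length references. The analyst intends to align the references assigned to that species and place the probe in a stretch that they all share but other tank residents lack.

Before aligning anything, reconstruct the community from each region separately and compare the target's ambiguity with that of the combined analysis, under identical settings. Spurious references in the alignment can rule out a good probe site or force needless degeneracy.

They can enter because the combined model expects a reference to contribute equally to all regions it amplifies. Biased PCR violates that expectation, and the fit may compensate with references predicted to amplify only in the overrepresented region. Sequencing mistakes supply further near matches. Combining usually sharpens the profile overall, yet it can blur this particular species.

1. In each of the four runs, find every group assigned to the species.
2. Apportion group frequencies evenly among members, and scale the resulting values, p, to total one.
3. Compute and record exp(−Σ p ln p), the effective candidate count.
4. Draft the alignment from the run with the smallest count.

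This choice is unproven as a general rule. Before ordering the probe, confirm that the selected sequences agree with reads from the remaining regions.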